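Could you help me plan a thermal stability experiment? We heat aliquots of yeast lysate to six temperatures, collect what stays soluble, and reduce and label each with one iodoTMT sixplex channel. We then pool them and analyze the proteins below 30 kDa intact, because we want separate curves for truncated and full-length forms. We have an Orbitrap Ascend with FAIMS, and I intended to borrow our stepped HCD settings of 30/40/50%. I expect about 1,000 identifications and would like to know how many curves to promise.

Change the fragmentation before you promise anything. Your settings can identify an intact protein while releasing too few reporters to measure it. You could end up with six points for only about a quarter of the cysteine-containing forms, and those few curves might look perfectly sound.

1. **Give sequence and reporters their own scans.** Trigger CID at 25% and HCD at 80% normalized energy on each precursor. The first supplies the identity and the second supplies the curve. This is the essential change, and it is worth losing around 30% of your identifications.

2. **Estimate the yield.** Multiply identifications by the cysteine-containing fraction and by reporter completeness. Assuming 40% contain cysteine, your original plan gives 1,000 × 0.4 × 0.25 = 100 curves. Paired scans give 700 × 0.4 × 0.6, or about 170.

3. **Keep the precursors clean.** Start with 2 m/z isolation, as going much tighter loses quantifications for little benefit. Use several FAIMS compensation voltages, which can raise the yield substantially and lessen compression. The more negative ones will favor your smaller forms.

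4. **Gather all the reporter signal.** Have FLASHDeconv merge intensities from scans with the same deconvolved mass within 10 ppm and 30 seconds, including unidentified scans.

5. **Filter before fitting.** Require a cysteine and all six reporters. Do not enter a missing reporter as zero, since poor release would then resemble precipitation. Treat signal on cysteine-free forms as probable co-isolation.

6. **Run two checks.** My planning values have a narrow basis, mostly bacterial material on one instrument, and your hottest channels will be weak. Count completeness among cysteine-containing identifications in a pilot and recalculate. Separately, assess compression with yeast labeled at known ratios in an evenly labeled second proteome.

7. **Add depth last.** Fractionate after pooling if necessary, but expect a doubling to cost many times the instrument hours.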